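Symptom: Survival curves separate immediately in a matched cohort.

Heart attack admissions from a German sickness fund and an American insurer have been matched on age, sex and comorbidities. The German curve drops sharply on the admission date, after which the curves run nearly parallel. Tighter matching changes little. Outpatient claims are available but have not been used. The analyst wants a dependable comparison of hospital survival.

Likely cause: American emergency department deaths billed as outpatient visits never entered the cohort, whereas their German counterparts normally did. Matching cannot recover absent patients.

Remedy: Confirm each payer's billing rules. Find emergency deaths without admission that list infarction first, add each as both a case and a death, and rematch. If those claims are unusable, remove all same-day stays from both cohorts before matching, whatever their outcome. Present the original curves alongside. Evidence for these corrections comes from standardized rates, so check that both narrow your gap similarly.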